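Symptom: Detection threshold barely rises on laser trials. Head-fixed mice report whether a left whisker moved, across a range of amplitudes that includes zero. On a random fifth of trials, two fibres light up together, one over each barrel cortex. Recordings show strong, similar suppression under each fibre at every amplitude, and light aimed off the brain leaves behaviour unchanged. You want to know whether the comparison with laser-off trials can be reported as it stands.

Yes, it can. Such comparisons mislead when only one hemisphere is silenced, which can push answers toward "no" if it is contralateral to the stimulus and toward "yes" if ipsilateral. Your fibres suppress both hemispheres together and equally, so they create no such imbalance.

Fit the usual psychometric curves to laser and laser-off trials, and report changes in slope, threshold and false alarms with confidence intervals. A small deficit is plausible for simple detection. Findings differ among laboratories, so check each animal's curves and confine the conclusion to your task.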